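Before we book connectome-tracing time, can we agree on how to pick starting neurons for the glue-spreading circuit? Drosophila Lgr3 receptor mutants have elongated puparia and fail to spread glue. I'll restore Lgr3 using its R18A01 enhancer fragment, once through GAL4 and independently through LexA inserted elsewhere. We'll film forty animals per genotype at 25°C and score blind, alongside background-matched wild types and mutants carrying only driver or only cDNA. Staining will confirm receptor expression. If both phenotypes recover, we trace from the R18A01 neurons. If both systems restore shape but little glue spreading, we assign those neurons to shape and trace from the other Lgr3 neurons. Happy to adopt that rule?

The R18A01 fragment goes into the fly, recruits transcription factors, and drives GAL4 or LexA, which in turn produces Lgr3. Using two activators at different sites makes an insertion accident or a GAL4 peculiarity an unlikely explanation for a shared result. Staining covers failure to make the receptor, and the cDNA-only mutants cover leaky expression. If both phenotypes recover above those controls, tracing from the R18A01 neurons is well justified.

The other branch is less secure, because both systems carry the same fragment and deliver the same receptor to much the same cells. Extra copies of the enhancer could compete for factors that those neurons need. The receptor could also appear at excessive levels, or in cells that normally lack it. Either might disrupt glue spreading while allowing shape to recover, and would do so in both systems. Their agreement would then look like independent confirmation that these neurons serve only shape, even if they normally control both.

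Would anything in the films reveal that? The driver-only and cDNA-only animals are mutants, so they already fail to spread glue and cannot show an added impairment. The wild types spread it but carry none of the constructs. Forty animals scored blind will measure the failure well, yet no genotype tells you whether an animal carrying your rescue machinery can perform the behaviour. Interference is only a risk, but it would send expensive tracing away from the right cells, and testing it takes a few crosses.

So I'd adopt the positive branch now and make the negative one conditional on one addition: film each complete driver-plus-cDNA combination in a matched background with functional Lgr3. If those animals spread glue normally while rescued mutants recover only shape, start from the other Lgr3 neurons, understanding that R18A01 expression was insufficient and that those cells may still contribute. If they spread it poorly, the failed rescue cannot locate the circuit, and you should hold the booking until you have repeated it with a different enhancer covering those neurons at nearer native levels.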